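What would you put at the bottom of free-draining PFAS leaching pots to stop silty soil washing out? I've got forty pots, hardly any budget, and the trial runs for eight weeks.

I'd rest the soil directly on a disc of fine nylon or polypropylene mesh, adding sand only if silt passes through or clogs it. Quartz grains sorb little PFAS, but drained sand holds PFOS and other long chains at its air-water interfaces. Each centimetre could delay PFOS by very roughly 65 mm of drainage, a lot in eight weeks. PFOA and shorter chains are much less affected.

1. Cut discs of mesh with openings around 0.05 mm, large enough to turn up the sides slightly. Fine filter bags are a cheap source. Choose polypropylene if available, since nylon can sorb some longer chain PFAS.
2. Pack moist soil on top to a consistent density, firming the edges so water doesn't run down the walls.
3. Water slowly, with the pots raised clear of their collectors. Some cloudiness in the first flush or two is normal.

Try two pots before building the rest. If mesh alone fails, cover it with about 1 cm of 0.2 to 0.7 mm pool filter or play sand, the same weight in each pot. Wash it until the water runs clear, then rinse with your irrigation water. It should hold little PFOS while the base stays nearly saturated, but extract it with its pore water afterwards to check.

Also run one pot without soil as a blank, and drip a known PFAS solution through another at your real watering rate, since flooding can hide losses.

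If you can't get fine mesh, plain polyethylene insect screen under a thin layer of washed fine gravel will support the sand, though the sand may then drain more. Stainless mesh is better if you will reuse the pots, but costs more. Avoid landscape fabric with unknown water repellent finishes, and paper or coir, which rot and can sorb PFAS.

The base of each pot will stay wet after draining, so if you are growing plants, allow at least 15 cm of soil.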